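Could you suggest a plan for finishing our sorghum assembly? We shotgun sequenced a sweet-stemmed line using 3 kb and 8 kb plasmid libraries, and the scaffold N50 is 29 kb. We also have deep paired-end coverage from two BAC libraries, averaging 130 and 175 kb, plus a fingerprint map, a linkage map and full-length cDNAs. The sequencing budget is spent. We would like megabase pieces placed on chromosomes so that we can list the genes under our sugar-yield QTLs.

The two ends of one of your BACs land four to six scaffolds apart, so a pair says little about immediate neighbors. Even with deep coverage, neighbors fall into separate, interleaved chains. Each chain counts the others' sequence as gaps, which can nearly double the span. Fingerprints are too coarse to fix this. Don't count on a global position solver either, since insert-size scatter is comparable to a scaffold's length.

You need intermediate-range links first, and another sorghum assembly can supply them without new sequencing.

1. Finish scaffolding with the 3 kb pairs, then the 8 kb pairs. Skip bridging only if scaffolds now approach BAC size.
2. Obtain an independently built assembly of a close cultivar, and check collinearity against genetic maps. A fragmented draft will do, because its breaks mostly differ from yours. Without one, you would need 40 kb fosmid ends in place of steps 3 and 4.
3. Align the assemblies, setting the identity cutoff from their single-copy divergence. Chain good hits into unique anchors by dynamic programming, allowing small gaps for polymorphic repeats.
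4. Join your scaffolds where anchors place them consecutively on one scaffold of the relative. Require two pieces of evidence for every join, here and elsewhere. Take order, orientation and rough gap sizes, but never bases, so that your polymorphisms stay real.
5. Add the 130 kb BACs, then the 175 kb BACs, and anchor to the maps.

Afterward, compare total span with a genome size estimated from your original scaffolds plus unassembled reads. A large excess suggests interleaving. Plot genetic against physical marker positions, suspecting map errors where independent assemblies share a conflict. Count cDNAs aligning in one piece to mapped sequence, and confirm that unplaced pieces are gene poor.

Experience with this approach is narrow, and borrowed order can conceal real rearrangements, so inspect the markers around your QTLs closely.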